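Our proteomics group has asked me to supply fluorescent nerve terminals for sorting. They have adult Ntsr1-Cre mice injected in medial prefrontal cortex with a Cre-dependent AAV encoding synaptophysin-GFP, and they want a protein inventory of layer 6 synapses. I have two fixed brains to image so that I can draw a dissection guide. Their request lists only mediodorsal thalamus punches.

I could end up punching tissue with no labeled terminals. In this cortex, labs see either mostly layer 6 corticothalamic cells (a line listed as GN209) or sparse layer 5a cells that densely supply accumbens (GN220). I'll ask which we breed, although it's untested whether that causes the disagreement. Before drawing anything, I'll amplify GFP with antibody, count somata against calbindin, Ctip2, and FoxP2 layer stains, and scan both targets. If ours lie in 5a, the group needs another driver for layer 6, probably FoxP2-Cre.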